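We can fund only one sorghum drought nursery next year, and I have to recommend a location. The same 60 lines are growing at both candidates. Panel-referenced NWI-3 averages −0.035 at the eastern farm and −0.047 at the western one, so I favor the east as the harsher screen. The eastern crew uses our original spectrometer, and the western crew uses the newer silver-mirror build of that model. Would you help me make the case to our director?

Hold the recommendation until the two spectrometers have been run together. Your gap is 0.012, and an error of only 2% in R970/R880 moves NWI-3 by roughly 0.01. Different optics can leave a bias that the panel does not cancel. Too little is known to predict its direction, so the true gap could be larger, absent or reversed.

1. Bring both units to one farm and scan identical plots simultaneously, from well watered to badly stressed. Keep height, viewing area, panel and smoothing alike.
2. Chart original-minus-newer index values against their pair averages. If the pattern is level, add the mean difference to the western data. If it slopes, convert them by Deming regression.
3. Make sure fresh plots on another day show no remaining bias.
4. Recalculate the gap, and cite it only if it exceeds sampling and calibration uncertainty combined.

Support the choice with leaf water potential and stomatal conductance at both farms. If the units cannot be brought together, base the recommendation on those measurements, because the index cannot distinguish farm from spectrometer.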